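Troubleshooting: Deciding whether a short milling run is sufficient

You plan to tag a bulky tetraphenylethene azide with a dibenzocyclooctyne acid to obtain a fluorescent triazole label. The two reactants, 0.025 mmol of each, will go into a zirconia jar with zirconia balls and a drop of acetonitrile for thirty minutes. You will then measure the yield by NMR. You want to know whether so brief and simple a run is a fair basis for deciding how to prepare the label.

A yield from a milled cycloaddition reflects how well the solids mix, how readily they react and, where there is a catalyst, how active it is. That last factor can make a short run deceptive when a terminal alkyne depends on copper metal. For a bulky tetraphenylethene azide and propiolamide over mesh, sodium ascorbate raises the three-hour yield around threefold, and eight hours with it more than doubles the yield once more. Mesh in that reaction should be judged only after 6–8 hours with 1.0 equivalent of the additive.

Your alkyne, however, is a cyclooctyne. Ring strain drives its reaction with the azide, and the jar contains no copper. There is no metal catalyst to underrate, and ascorbate would be one more thing to remove from the label. The ordinary short trial is appropriate.

1. Establish that the azide can safely take heat and impact, and that no sodium azide has carried over from its preparation.
2. Record a spectrum of the cyclooctyne to check its purity, as strained alkynes can deteriorate in storage.
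3. Load both reactants with the acetonitrile and mill for the planned thirty minutes.
4. Open the jar and look for caked or unmixed material. Dissolve the entire contents in a deuterated solvent with a known amount of internal standard.
5. Acquire the spectrum promptly, because leftover reactants continue to couple in solution. This triazole has no ring C–H proton, so integrate another resolved product signal and count both regioisomers.
6. Take the yield at face value. If both reactants remain, scrape down the jar on the next run and mill somewhat longer. If only one remains, recheck the weighings and the purity of its partner.

Go ahead with the thirty-minute run without ascorbate, and use its yield to plan the preparation.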